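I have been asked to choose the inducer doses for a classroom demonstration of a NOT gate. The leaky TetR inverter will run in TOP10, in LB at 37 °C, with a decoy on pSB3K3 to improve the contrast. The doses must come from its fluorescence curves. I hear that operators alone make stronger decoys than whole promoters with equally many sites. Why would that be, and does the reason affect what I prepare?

The ranking holds for these conditions, but I cannot give a definite cause. Transcription initiation might hinder TetR binding. The two designs also differ in spacing and flanking DNA, so the arrangement of sites might be responsible. That matters in one practical way: disabling the promoters in an existing array may gain me nothing. Adopting the whole bare-operator design works under either explanation.

I must settle the decoy before the doses. A strong one can reduce inverter sensitivity tenfold or more, so a dose borrowed from a promoter array could leave the gate partly on. I have no fixed factor for converting between designs.

First, I will join operators with varied 10–30 bp spacers, leave out sigma factor binding elements and put a terminator downstream.

Second, I will make arrays of 10, 20, 40 and 80 operators. Sites per cell equal repeats × operators per repeat × plasmid copy number, giving about 100–800 at ten copies. Length deserves the most attention, because tens of operators per plasmid can roughly triple a leaky inverter's fold induction, while a few hundred can flatten its response.

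Third, I will measure each dose-response alongside empty pSB3K3, since the vector itself can affect growth and fluorescence.

Fourth, I will fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ). Here I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. A nearly flat curve gets no reported K.

Fifth, I will digest plasmid from passaged cultures to catch lost repeats, and inspect single-cell fluorescence because these decoys generally add noise.

I will keep the shortest array with enough contrast and take the doses from its own curve. The class will get no inducer for the bright tube, K for the intermediate tube and a dose on the lower plateau for the dim tube.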